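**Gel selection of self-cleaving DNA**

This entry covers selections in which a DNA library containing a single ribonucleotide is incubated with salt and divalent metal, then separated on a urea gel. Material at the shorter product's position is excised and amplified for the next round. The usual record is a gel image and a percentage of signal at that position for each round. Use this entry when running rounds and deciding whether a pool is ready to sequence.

Never mix the reaction directly with loading buffer. Carried-over cations let some guanine-rich strands fold, probably into quadruplexes, even in 7 M urea. They can migrate with the product while uncut and eventually take over the pool.

1. **Prepare the gel first.** Samples must not wait after heating.
2. **Quench with EDTA in twofold excess over divalent metals.** This stops the reaction and limits RNA hydrolysis during heating.
3. **Precipitate with ethanol and wash with 70% ethanol.** Chelation leaves sodium behind, and sodium alone can support folding.
4. **Dissolve in loading buffer containing 7 M urea and EDTA.** Add no salt. Potassium, ammonium and lithium also support folding.
5. **Heat at 90 °C for five minutes and load immediately.** Take most care over this timing, because cooled strands refold within minutes if salt remains. A warm gel may be too cool to melt them.
6. **Verify scission as soon as a band appears.** Growth over rounds and metal dependence fit both folding and catalysis, so use the next three checks.
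7. **Look for both fragments.** Ideally, place different labels on either side of the cleavage site. Cleavage parts them, while folding leaves both in the fast band and yields no small fragment.
8. **Elute the band, heat without salt, and rerun immediately beside markers.** Material that returns to full length was never cut.
9. **Run a version lacking the ribonucleotide, using the workup that produced the band.** If the band persists, RNA cleavage cannot explain it.
10. **Sequence pools that pass.** If folded strands dominate, restart from an early pool using steps 1 to 5. Conserved guanine runs warrant checking, but also occur in true catalysts.

The evidence behind this entry is limited. The artifact's frequency and the separate contributions of chelation and precipitation are unknown, and formamide is untested. Check any altered workup with steps 7 to 9.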